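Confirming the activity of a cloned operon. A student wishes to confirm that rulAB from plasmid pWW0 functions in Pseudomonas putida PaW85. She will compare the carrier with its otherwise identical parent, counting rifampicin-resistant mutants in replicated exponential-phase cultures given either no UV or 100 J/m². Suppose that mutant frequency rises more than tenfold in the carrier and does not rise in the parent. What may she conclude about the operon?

A dose of 100 J/m² misleads when a weak or absent response in P. putida is taken to mean that the strain cannot be induced. Such a claim requires retesting at 5 J/m². Here, however, the conclusion rests on a strong positive in a strain that differs from its parent only by the operon. The parent serves as the matched comparison at that dose, and she makes no claim about its mutability in general. No further dose is needed, and she should conclude that rulAB functions in this host.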